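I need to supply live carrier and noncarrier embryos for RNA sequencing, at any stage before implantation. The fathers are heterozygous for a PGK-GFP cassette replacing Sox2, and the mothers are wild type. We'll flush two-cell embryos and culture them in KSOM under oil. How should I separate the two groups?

The marker has its own promoter, but it sits in a gene with a developmental timetable. An insert like that can stay faint until its host becomes busy, possibly through nearby enhancers or chromatin, though that is untested. My host is Sox2, so an early sort would leave carriers among the dark embryos, and my "noncarrier" RNA would be a mixture.

PGK's constitutive reputation won't give me a sorting day. Its reporters appear around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2, matching each gene's strong zygotic expression. I'll therefore aim for about E4.5. First I'll follow a batch individually beside wild-type embryos, then genotype them to find the earliest clean separation. In the real collections about half should be green, and if clearly fewer are, I won't send the dark pool as controls.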